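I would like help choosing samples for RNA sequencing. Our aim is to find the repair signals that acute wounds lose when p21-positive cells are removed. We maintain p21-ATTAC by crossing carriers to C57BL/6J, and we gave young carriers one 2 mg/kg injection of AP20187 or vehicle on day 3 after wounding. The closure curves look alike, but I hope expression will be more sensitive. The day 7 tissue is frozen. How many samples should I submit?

Breed homozygotes before you pay for sequencing. Your cross makes every carrier heterozygous, and one copy probably provides too little caspase at that dose. Both sets of frozen wounds may have kept their p21-positive cells, which extra replicates cannot fix. Your injection was probably late as well, because wound edges translate stored p21 mRNA from about 90 minutes and these cells contribute most in the first days.

1. Intercross carriers and run genomic qPCR on the pups. Calculate ΔCt as transgene Ct minus reference gene Ct, then subtract a known heterozygote's ΔCt to get ΔΔCt. Homozygotes give 2^(−ΔΔCt) of about two.
2. Allow four pups per homozygote needed, or pair homozygotes so that all offspring qualify. Use them for both drug and vehicle, and include drug-treated wild types.
3. Repeat your existing regimen in homozygotes, ideally beside heterozygotes, so that only genotype changes. Dose a separate cohort of both genotypes with 2 mg/kg shortly before wounding. These early-dosed homozygotes are your best prospect.
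4. Photograph daily, normalize to day 0 area, and compare days 1–3. Measure epidermal tongue length in early sections too.
5. Stain for p21 protein at about 24 hours, since even unwounded skin has the mRNA. Score dermis and epidermis separately, because keratinocytes may survive and mask dermal depletion.
6. Confirm the timing independently with UC2288 at 10 mg/kg on days 0–2 versus days 3–5.
7. Sequence early wounds from groups with verified depletion, using the variability in a small pilot to set the sample number. Attribute changes only to removal of the populations that actually declined.

Support for needing two copies comes from few animals of one line, and reports across labs are inconsistent. Higher or repeated doses might work in heterozygotes, so let your own cell counts decide which tissue is worth submitting.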